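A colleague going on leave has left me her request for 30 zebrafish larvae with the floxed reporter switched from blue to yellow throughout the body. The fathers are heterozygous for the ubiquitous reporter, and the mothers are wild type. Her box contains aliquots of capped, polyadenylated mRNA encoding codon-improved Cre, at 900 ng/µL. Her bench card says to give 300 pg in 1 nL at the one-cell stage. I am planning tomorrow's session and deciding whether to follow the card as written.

A dose in picograms makes me pause, because it can ruin a Cre injection. That happens when the needle holds TAT-Cre protein. Injected protein is never replenished, which is probably why it takes about 1 ng and why amounts borrowed from RNA work fall short. These aliquots, however, are mRNA. The embryo will translate each molecule many times and make its own enzyme. The card's 300 pg is a suitable dose for this transcript, and I have no reason to raise it.

I will work out the numbers first. I expect roughly three fifths of the embryos to stay healthy and roughly four fifths of the healthy carriers to convert completely, so about half the carriers will be usable. Thirty larvae therefore take a little over 60 carriers. Only half the eggs inherit the reporter, which brings me to about 125, and I will inject 160 for a margin.

Tonight I will set up the pairs with dividers. In the morning I will thaw one aliquot on ice and mix 2 µL with 4 µL of RNase-free water. That gives 300 ng/µL, or 300 pg per nanolitre. I will calibrate the drop to 1 nL in oil over a micrometer, pull the dividers, and inject the eggs while they are still at one cell. From the same clutches I will keep one uninjected dish and one injected with water alone.

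I will clear out dead embryos daily and record malformations. At four days I will set aside the nonfluorescent larvae as noncarriers and examine the rest in both channels. A larva counts only if it is evenly yellow and has no blue, because mosaics show yellow too. Batches of RNA vary, so I will note the healthy and fully converted fractions for planning the next session. The card stands as written.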